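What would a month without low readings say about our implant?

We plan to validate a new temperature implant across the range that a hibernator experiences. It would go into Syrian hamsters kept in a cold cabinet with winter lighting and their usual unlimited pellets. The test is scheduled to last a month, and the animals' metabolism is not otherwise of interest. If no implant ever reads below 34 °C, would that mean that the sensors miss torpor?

Best answer: No. There would probably be no torpor to detect, since cold and short days alone take about three months.

One outbred stock almost always starts within roughly a month on this schedule: three weeks at 5 °C with 8 hours of light, then, still in those conditions, daily food of 10 g, 5 g and 3 g thereafter. Food shortage is the likely but unconfirmed trigger.

Extend the test to seven weeks and pilot that whole schedule in 115–135 g hamsters alongside fed ones. Set rescue criteria, and verify both entry and repeated rewarming with a reference sensor before judging your implant.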